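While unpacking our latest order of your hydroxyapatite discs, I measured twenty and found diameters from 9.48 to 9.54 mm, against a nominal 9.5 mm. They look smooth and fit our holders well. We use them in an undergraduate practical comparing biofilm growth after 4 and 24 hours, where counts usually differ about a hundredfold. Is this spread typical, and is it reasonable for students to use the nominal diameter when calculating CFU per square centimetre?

Yes, the nominal 9.5 mm is fine to use, and a spread of 0.06 mm is small and unremarkable for pressed ceramic discs. Your extremes change the face area by less than 1%, which is far below ordinary pipetting and plating error and has no bearing on a hundredfold difference.

Students can use 0.71 cm² for one face, or 1.42 cm² for both. If the rim is also exposed and harvested, add 0.30 cm² per millimetre of thickness. Put a single agreed area in the handout so that everyone counts the same surfaces.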